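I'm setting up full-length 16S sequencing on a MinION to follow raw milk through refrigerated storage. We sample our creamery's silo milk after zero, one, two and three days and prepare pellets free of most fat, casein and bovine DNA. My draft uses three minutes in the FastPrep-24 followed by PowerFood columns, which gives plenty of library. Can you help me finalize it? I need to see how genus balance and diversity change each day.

Your most important change is to digest the cells before beating them. Mechanical disruption alone tends to shrink the Staphylococcus and Streptococcus fractions and lower Shannon diversity, even when library is plentiful. Long reads cannot recover DNA left inside cells.

Take each pellet up in 450 µL Solution MBL containing lysozyme and 100 U mutanolysin. I would fix lysozyme at a final 25 µg/mL and note that decision, since the published dose could mean stock or final concentration. Incubate at 37 °C, then add 10 µL of 12.5 mg/mL proteinase K and move to 55 °C. Each incubation needs only 30 minutes at 350 rpm.

Follow with 10 minutes at 70 °C, transfer to a PowerBead tube, beat and complete the kit's cleanup. Retain both beads and column, as sparse milk can lose severalfold in amplicon without them. Let 35 µL PCR-grade water stand on the membrane for a minute at room temperature, then collect it at 13,000 × g for a minute.

Next, question those three minutes. Gentle beating can represent some genera better, although it may shortchange Corynebacterium. Obtain a mock community of intact cells that includes this genus, staphylococci, streptococci and Gram-negatives such as Pseudomonas. Holding everything else constant, compare 10 seconds at 4 m/s against six 30-second bursts at 6.5 m/s with a minute on ice midway. Let the match to its known makeup decide.

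Set the initial PCR to the lowest cycle number that dependably amplifies your lowest-count samples, because overcycling also costs diversity.

Finally, experience elsewhere is inconsistent, so test your silo milk in replicate with and without enzymes. Examine genus fractions, generalized UniFrac distances and exp(−Σ p ln p), where p is each taxon's fraction. A lysis step is dispensable only when removing it changes these no more than repeating the extraction does.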